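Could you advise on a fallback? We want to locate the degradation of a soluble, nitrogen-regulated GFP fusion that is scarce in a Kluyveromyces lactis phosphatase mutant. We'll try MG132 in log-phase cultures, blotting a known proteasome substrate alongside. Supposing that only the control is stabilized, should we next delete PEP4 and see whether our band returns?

Poor drug uptake is the usual worry, but a stabilized control would answer that. I'd think harder about the deletion, because you would be inferring one function from a change that affects several. Cellular processes support one another, so the function you meant to remove gets credit for everything that fails with it. A double mutation in the scaffold TKS5 makes lipid binding look essential for reaching endosomes, when it mostly acts by breaking a protein association.

Your deletion stops vacuolar digestion, but may also change the amino acid supply, and with it the signal that marks your protein for destruction. You could then blame the vacuole for degradation happening elsewhere.

In Saccharomyces, deleting PEP4 can restore a protein almost fully with no sign of vacuolar entry. The signaling explanation is untested, and in your yeast the effect is only a suspicion. So make the deletion, but stain with CMAC and see whether the recovered protein is vacuolar. In the mutant retaining Pep4, look for luminal fluorescence and free GFP near 27 kDa. Compare mobility across strains, with and without phosphatase treatment, since lost phosphorylation would point upstream. Claim vacuolar degradation only if rescue comes with vacuolar accumulation and Pep4-dependent GFP release.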